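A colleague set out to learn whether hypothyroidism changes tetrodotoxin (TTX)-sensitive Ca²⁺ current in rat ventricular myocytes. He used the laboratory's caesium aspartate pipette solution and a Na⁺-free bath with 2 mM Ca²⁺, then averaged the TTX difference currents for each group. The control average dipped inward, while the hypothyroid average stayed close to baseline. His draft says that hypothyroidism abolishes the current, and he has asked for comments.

These recordings cannot show that the current is abolished. Na⁺ channels let a little Cs⁺ out of the cell, and that outward current is just as sensitive to TTX as the inward Ca²⁺ current. A flat difference trace may simply mean that the two balance. Averaging inward and outward cells could flatten it further, so he should first plot them separately.

The essential revision is to repeat both groups with an internal cation that cannot permeate, N-methyl-D-glucamine (NMDG⁺). I suggest 150 mM NMDG with 4 mM Mg-ATP and 5 mM EGTA, taken to pH 7.3 with HCl. Neither this solution nor the bath should contain Cs⁺, K⁺ or Na⁺. He should hold at −100 mV, cover −90 to −25 mV, subtract records in at least 10 µM TTX, and compare the capacitance-normalized curves.

The evidence for such masking is thin and comes from mice, so the repeat also tests whether it applies to his rats. If inward current emerges in the hypothyroid cells, he can then measure whether it is reduced at all.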